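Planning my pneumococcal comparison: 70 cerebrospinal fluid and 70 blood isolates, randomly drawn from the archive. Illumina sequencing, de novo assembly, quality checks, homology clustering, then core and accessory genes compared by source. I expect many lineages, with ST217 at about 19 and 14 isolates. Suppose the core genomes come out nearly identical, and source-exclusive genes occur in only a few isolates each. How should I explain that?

Let's imagine we report no difference and turn out to be wrong. Assembly checks can't see population structure, so could ST217 have hidden something? It makes up 27% of the CSF isolates and 20% of the blood isolates, leaving 51 and 56 from other lineages. A core gene must occur throughout its group, so repeated copies of one clone barely alter the core and cannot swamp the other lineages. The clone could shift accessory frequencies, but a seven-point imbalance would hardly conceal a strong association. We can confirm that by repeating the comparison without it.

The other blind spot is that clustering merges alleles and ignores expression. That could well hide subtler differences, so we keep our claim to gene presence.

We should explain the result as blood and CSF isolates coming from the same invasive population, with no sign of a gene generally required specifically for meningitis. That fits the biology, since pneumococci commonly reach the meninges through the blood. Rare source-exclusive genes are what we expect from sampling a large accessory genome: a gene found in three isolates lands entirely in one group about a quarter of the time by chance. Host factors, sequence variants and regulation remain possible explanations for who develops meningitis.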